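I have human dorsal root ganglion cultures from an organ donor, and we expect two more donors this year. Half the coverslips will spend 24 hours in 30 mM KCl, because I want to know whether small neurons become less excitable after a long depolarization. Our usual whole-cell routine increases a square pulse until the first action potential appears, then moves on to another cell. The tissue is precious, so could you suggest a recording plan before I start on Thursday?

A neuron that has lost part of its sodium current can often still fire once to an abrupt pulse, because the voltage rises before the remaining channels inactivate. Firing to a gradual input, or firing repeatedly, requires channels to stay available. Your routine tests neither, so I would do the following.

1. Patch within an hour of removing the KCl. Note resting potential and input resistance, then hold at −60 mV.
2. Give every cell 1 s current ramps, increasing the peak by 100 pA per sweep until it fires reliably or reaches 10 nA. This is the most valuable addition. Never vary the duration, since slope affects the answer. Check in your first controls that most fire below the ceiling.
3. Find the same cell's step rheobase using 1 s square pulses, also in 100 pA increments.
4. Keep going after that first spike. Count spikes at one, two, three and four times step rheobase, because the groups may separate only at the top.
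5. Label cells as single, repetitive or delayed spikers, with delayed meaning a latency of at least 100 ms at rheobase. Measure the first spike's half-width and fall time.
6. When ramps evoke nothing, confirm that steps still evoke a spike. If so, you have a result, and you should enter it as censored at 10 nA. Discarding such cells shrinks the effect.
7. Base your conclusion on ramp rheobase and the proportion responding to ramps, testing the latter with Fisher's exact test. Repeat the rheobase comparison with responders alone.
8. Return some treated coverslips to normal medium for 24 hours, and assess recovery against controls cultured equally long.

Expect ramp rheobase to rise even if step rheobase barely moves. Whether fewer human neurons respond to ramps remains uncertain, so inspect each donor separately too. The channel explanation is an inference, which you could probe by comparing sodium currents under voltage ramps and voltage steps.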